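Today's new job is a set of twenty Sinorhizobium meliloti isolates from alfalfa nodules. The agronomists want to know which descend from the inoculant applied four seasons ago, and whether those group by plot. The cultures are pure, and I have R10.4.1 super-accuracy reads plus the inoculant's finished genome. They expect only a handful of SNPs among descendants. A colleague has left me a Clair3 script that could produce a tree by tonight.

Tonight's tree could merge distinct isolates and separate identical ones. With `--haploid_precise`, Clair3 silently drops good SNPs that it has mislabelled heterozygous. A SNP lost in only some carriers looks like a difference if I fill the gaps with reference bases. One lost in all carriers disappears, however carefully I revisit Clair3's sites. Allowing every heterozygous call would do more harm than good, so what I need most is a second source of candidates.

First I will confirm that depth is near 100× and map to the inoculant genome. I will run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, then run BCFtools independently on those alignments.

Each output gets its own filter. Quality 30 and frequency 0.9 are too strict for these reads, so I will start near 0.8 for frequency and choose quality cutoffs from each score distribution.

Next I will pool positions across both callers and all twenty isolates, and recount the bases everywhere. Anything without a clear majority on both strands becomes N. For disputed sites, I will rerun Clair3 without the haploid option and restore a heterozygous call only when BCFtools and the counts agree.

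Repeats stay in where mapping is unique and depth is normal, because masking them all would cost real SNPs. Where appropriate I will run Gubbins, comparing what it removes for each caller, since uneven removal can leave many extra sites.

I will then compare actual positions and alleles, as matching distances can conceal different SNPs. Each call set gets a tree, and conflicting branches count as unresolved. Borderline groups get checked with polished assemblies.

The evidence comes from Enterobacterales and one Clair3 version, and the pooling and rescue are not benchmarked. Both callers could also share basecalling errors. I will request Illumina reads for several isolates to see whether mapping or assembly suits this species better.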